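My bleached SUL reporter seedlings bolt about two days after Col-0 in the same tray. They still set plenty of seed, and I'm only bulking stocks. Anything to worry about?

No, a two-day delay is nothing to worry about. Bleached leaves fix less carbon, so slightly slower development is what you'd expect, and good seed set is all you need for bulking.

Let the reporter plants dry down in their own time, even if that means harvesting a few days after Col-0. Sleeve or separate the two lines before the stems tangle, since stray seed is the main risk in a shared tray. Collect only from plants with clear, typical bleaching, and pull any fully green ones, which could be contaminants or have a silenced or missing transgene. Keep some of the original seed, and sow a pinch of the new batch to confirm that it bleaches uniformly.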